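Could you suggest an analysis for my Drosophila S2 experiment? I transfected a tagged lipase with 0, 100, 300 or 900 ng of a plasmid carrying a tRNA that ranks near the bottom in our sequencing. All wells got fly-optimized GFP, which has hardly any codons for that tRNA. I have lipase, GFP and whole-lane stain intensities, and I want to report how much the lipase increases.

Use the stain as your reference. At each dose, calculate (lipase/stain) divided by (lipase/stain at 0 ng), and average independent transfections to smooth out delivery. Give GFP its own curve by the same formula.

Having few matching codons does not make GFP neutral. Supplying scarce tRNA-Thr(UGU) boosts just such a GFP in HEK293 cells, and dividing by a boosted control would shrink or erase your effect. Whether your fly tRNA does likewise needs testing, so repeat the doses without lipase. Accept GFP as a denominator only if it holds steady.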